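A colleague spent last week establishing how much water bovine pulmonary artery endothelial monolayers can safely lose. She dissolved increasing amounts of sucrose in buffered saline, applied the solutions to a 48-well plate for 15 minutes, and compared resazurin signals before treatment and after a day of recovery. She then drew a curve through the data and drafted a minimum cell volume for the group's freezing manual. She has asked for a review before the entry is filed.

The readout is suitable, but the entry needs a matched NaCl series. Sugar seems to isolate volume by avoiding ionic injury, yet it can damage adherent endothelium more than salt at equal nominal osmolality. Her curve may therefore understate shrinkage tolerance, while salt alone could overstate what is safe in sugar. I recommend this repeat.

1. Make both series in one isotonic HEPES-buffered saline with calcium and magnesium, covering 500 to 4000 mOsm/kg in increments of 500.

2. Weigh solutes per kilogram of water. At molality m, sucrose contributes about m(1 + 0.095m) Osm/kg, and NaCl contributes 1.85m to 2.0m, increasing with concentration. Reaching 1500 mOsm/kg takes about 375 g of added sucrose or 38 g of NaCl.

3. For stock dilutions, estimate osmolality as (V₁w₁M₁ + V₂w₂M₂)/(V₁w₁ + V₂w₂), with V the volume, M the osmolality and w the density times water mass fraction. This neglects nonideality, so verify it by osmometry.

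4. Take baseline resazurin readings, expose both series together for 15 minutes, restore isotonic buffer and reread after 24 hours of culture. Yield is each final/baseline ratio divided by that of identically washed isotonic controls.

5. Fit each solute separately to Y = A + (1 − A)/(1 + (ΔM/B)^C), where ΔM is osmolality above isotonic and A, B and C are fitted.

6. Overlay the curves. Agreement supports shrinkage as the cause. If they separate, recheck the solutions and look for detachment. Stripping by viscous washes and reduced shrinkage through salt entry are both unproven explanations.

7. Select an osmolality below the harsher curve's first appreciable drop. Divide isotonic osmolality by it to obtain the minimum relative osmotically active volume, then confirm that with the full cryoprotectant procedure.

Evidence for the gap is narrow, laboratories disagree, and sucrose nonideality may explain some of it. She should measure its size and direction herself. Swelling and cryoprotectant toxicity require their own tests.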